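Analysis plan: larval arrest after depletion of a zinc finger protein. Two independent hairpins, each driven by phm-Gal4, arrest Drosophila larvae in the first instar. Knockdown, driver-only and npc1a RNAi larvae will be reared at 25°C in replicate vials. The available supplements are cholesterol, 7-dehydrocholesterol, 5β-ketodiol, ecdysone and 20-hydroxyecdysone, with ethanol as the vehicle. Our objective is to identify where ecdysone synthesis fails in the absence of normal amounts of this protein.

The customary analysis tests each supplement against vehicle for reaching L2, which biases the diagnosis toward cholesterol supply. Residual enzymes can turn extra early precursor into enough hormone for one molt in most larvae, even when the entire pathway is depressed.

Our primary outcome will therefore be the L3 fraction on day 5. We will also report L1 and L2 fractions, body size and the eventual fate of cholesterol groups. Each precursor will be expressed as (precursor − vehicle)/(ecdysone − vehicle), with replicate variation and no fixed threshold, because none is validated. Poor ecdysone rescue will halt interpretation until resolved.

Essentially normal development on cholesterol, as expected for npc1a, will suggest defective uptake or trafficking. A sharp transition to values near one will bracket the last limiting step. A graded increase will suggest pathway-wide reduction.

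Because dose, uptake and stability may differ among compounds, a gradient will remain provisional until nvd, spok, sro, phm, dib and sad transcripts in dissected ring glands agree.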